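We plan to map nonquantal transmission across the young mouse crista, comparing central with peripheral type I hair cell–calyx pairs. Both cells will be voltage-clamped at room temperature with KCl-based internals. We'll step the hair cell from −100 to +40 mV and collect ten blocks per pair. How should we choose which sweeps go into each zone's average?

Your stimulating electrode sits so close to the responding cell that it could act on it directly. When a stimulus has such a shortcut, the response can survive the loss of the cell meant to relay it, and it still follows the command because the same command drives both routes.

Here the shortcut opens when the hair cell seal fails. Depolarizing steps then probably expel K+ from the pipette onto the calyx, giving a graded, time-locked inward current with fast and slow components. Choosing sweeps for their clean calyx responses would admit these, and a zone where seals fail more often could appear to transmit differently.

So select on the hair cell record, block by block, before leak subtraction. Holding voltage divided by holding current should exceed roughly 100 MΩ, whereas 10 MΩ is nearly an open pipette. Include ±10 mV steps around −100 mV and require membrane capacity transients. In the test sweeps themselves, require nonlinear activation and tail currents. A straight current–voltage line through the origin, after offset correction, means failure.

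Use the calyx as supporting evidence. Symmetric jumps at step onset and offset indicate the artifact, as does a slow time constant within about 10% of that obtained by stepping the calyx itself by +10 mV. These numbers are only guides, so give the hair cell checks most weight, and drop failed sweeps before averaging either zone.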